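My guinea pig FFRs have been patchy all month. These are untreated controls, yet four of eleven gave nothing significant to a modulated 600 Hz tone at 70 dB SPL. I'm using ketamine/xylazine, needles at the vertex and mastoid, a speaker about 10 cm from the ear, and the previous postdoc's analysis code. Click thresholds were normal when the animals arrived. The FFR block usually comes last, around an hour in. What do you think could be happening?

My best bet is that the animals' condition has drifted an hour into anaesthesia. Retest two failures and a good responder with the FFR first and again at an hour, with click ABRs and a saved raw trace each time. In order, I'd suspect:

1. Anaesthesia is lightening or the animal is cooling. Ketamine/xylazine often wanes by then, and muscle activity buries the response. A rising noise floor calls for a depth check and a top-up under your protocol. Lengthening latencies suggest cooling, so hold rectal temperature near 38 °C.

2. There is a conductive loss. Middle ear pressure can shift under anaesthesia, and otitis may have developed since arrival. Use otoscopy and tympanometry, since clicks can miss low-frequency losses.

3. The sound level varies. Small speakers can be weak at 600 Hz, and placement matters at 10 cm. Measure at the pinna and fix the position.

4. The code makes good responses look marginal. Check its frequencies, window and polarity handling. Adding opposite polarities keeps the envelope but cancels 600 Hz. Though a long shot in guinea pigs, scoring only the carrier could miss a response at the tone's sidebands (600 Hz ± the modulation rate), so check any that are clear of mains harmonics.

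If only the late block fails, move the FFR first. If both fail despite clean ears and correct analysis, try 80 dB SPL through a calibrated ear tube with twice the sweeps, plus a clamped-tube control.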